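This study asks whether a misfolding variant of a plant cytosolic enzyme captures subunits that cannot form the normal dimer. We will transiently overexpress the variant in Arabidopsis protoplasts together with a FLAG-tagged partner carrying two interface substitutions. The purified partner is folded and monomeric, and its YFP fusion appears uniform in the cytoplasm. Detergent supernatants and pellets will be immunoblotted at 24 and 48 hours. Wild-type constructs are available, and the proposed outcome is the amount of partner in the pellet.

The first analysis will establish whether the partner pellets without the misfolding variant. If it does, counting its pellet signal as captured protein would overstate capture. Neither its folding nor its appearance answers this question. The human SOD1 monomer F50E/G51E also folds well and looks soluble as a fluorescent fusion, yet untagged it can become as insoluble as a disease mutant when overexpressed. Whether our enzyme behaves similarly is unknown.

1. We will express the FLAG-tagged partner alone, using the protoplast preparation, expression level, harvest times and detergent intended for co-expression. Wild type and the misfolding variant will serve as soluble and insoluble standards.

2. For each independent transfection, we will calculate an aggregation index as pellet signal divided by supernatant signal, using unsaturated bands corrected for loading.

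3. The proposed outcome will be retained only if the partner's own index is near wild type. Imaging cannot override this rule. Otherwise, we will screen lower expression and other substitutions, without presuming success, and retest dimerization for every new variant.

4. If the baseline remains high, we will report indices with and without the misfolding variant at both times. We will subtract no fixed background, because each protein may alter the other's solubility differently over time. Differences will be described as influence, since a common pellet does not establish common aggregates.

5. Association will be assessed by releasing diffusible fluorescent fusions and scoring partner retained in the variant's inclusions. We will start with 0.1% saponin for 30 minutes before fixation. Because that condition comes from mammalian cells, we will first confirm that it releases free fluorescent protein from protoplasts.

6. Each fusion will also be expressed alone, and the tags will be exchanged. We will avoid dimerizing fluorescent proteins and classify tag-dependent findings as inconclusive.

All conclusions will be limited to transient overexpression in protoplasts.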